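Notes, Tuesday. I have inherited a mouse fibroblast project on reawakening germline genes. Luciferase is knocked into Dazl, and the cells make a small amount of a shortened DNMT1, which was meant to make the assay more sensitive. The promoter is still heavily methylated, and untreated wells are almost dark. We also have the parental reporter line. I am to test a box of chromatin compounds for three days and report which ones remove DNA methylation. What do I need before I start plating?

The easy plan is to call every bright well demethylated, but that assumes a methylated promoter is still firmly silenced. DNMT1 also helps recruit HDAC1/2, EZH2 and LSD1. A scarce, shortened protein may keep up methylation while recruiting them poorly. EZH2, EED or class I HDAC inhibitors alone could then raise my signal tenfold or more with methylation untouched. Dark untreated wells don't exclude this.

First I'll check the allele map and run a blot, to see which interaction regions are missing and how much protein remains.

Then I'll write separate predictions for light and methylation. DNMT1 inhibition should give the most light and lower methylation. EZH2 or HDAC inhibition may give clear but smaller induction, with no methylation change and much less response in parental cells.

To calibrate, I'll run single-agent dose series of a DNMT1 inhibitor, tazemetostat around 1 µM and mocetinostat around 300 nM, for 72 hours in both lines. Fold induction is treated signal divided by vehicle signal from the same line.

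The step my report depends on is bisulfite sequencing of the promoter. No compound gets listed as hypomethylating without it. Where light rises and methylation holds, I'll suspect chromatin-mediated derepression and follow up with qPCR of several methylated genes and promoter ChIP. I'd expect H3K27me3 to fall after EZH2 inhibition and H3K27ac to rise after HDAC inhibition, both more strongly in the mutant.

If such hits swamp the list, I'll consider a UHRF1-hypomorphic counterscreen, which should respond much less to histone-directed drugs.

The evidence for all this comes from one human colorectal background and one allele, so my calibration has to decide whether it holds at mouse Dazl. The recruitment explanation is also a hypothesis, which I could probe by restoring full-length DNMT1.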